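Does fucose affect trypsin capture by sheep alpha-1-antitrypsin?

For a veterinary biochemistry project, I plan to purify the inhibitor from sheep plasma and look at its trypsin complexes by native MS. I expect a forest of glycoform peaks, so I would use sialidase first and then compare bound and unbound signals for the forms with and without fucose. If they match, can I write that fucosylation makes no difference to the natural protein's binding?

You would need an undigested sample to say that. With human M1V alpha-1-antitrypsin and elastase, the singly fucosylated form gives relatively more complex, and sialidase (neuraminidase) treatment makes the difference disappear while the fucose stays put. That loss is established only for that pairing, so treat it as something to check for in sheep. It isn't universal, as desialylated alpha-1-antichymotrypsin still shows fucose effects with chymotrypsin.

Start by putting some protein aside untouched. Digest a second portion with 1 unit of neuraminidase per 50 μg, overnight at 37°C, in 100 mM sodium citrate at pH 5.5. Since you hope to rely on digested material, put a third through the same incubation with no enzyme. Move all three into 200 mM ammonium acetate and add the same substoichiometric dose of trypsin.

Next, find peaks that differ by a single fucose, 146 Da, and nothing else. Watch for two fucoses (292 Da) masquerading as one sialic acid (291 Da). If your animals carry different sequence variants, work through each separately, because the human variants don't all behave alike.

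For each glycoform, take R = complex intensity / free inhibitor intensity. Then F = R(one fucose) / R(no fucose). An F above one means that the fucosylated form yields relatively more complex signal, though it gives you no binding constant. Make independent preparations to see how much F scatters.

If all three portions agree, and the scatter is smaller than any effect you care about, digested protein will do for that variant and glycoform pair with trypsin. If the no-enzyme portion moves, the incubation is contributing, so try gentler conditions. If only the digest moves, that won't tell you whether a specific glycan contact or overall charge is responsible.

Should the untouched sample prove unresolvable, write only about the desialylated inhibitor. Otherwise, unless that three-way agreement holds, keep measuring untouched protein and draw your conclusion from it.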